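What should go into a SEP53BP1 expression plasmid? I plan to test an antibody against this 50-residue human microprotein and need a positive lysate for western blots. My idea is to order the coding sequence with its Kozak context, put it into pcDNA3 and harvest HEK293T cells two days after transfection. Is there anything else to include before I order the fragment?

Best answer: Yes, include the native 5′ leader, with its upstream AUGs removed. The insert you describe makes abundant mRNA in HEK293T cells but no detectable protein, so you could end up rejecting a good antibody.

Take the whole leader of the V3 transcript, roughly 400 nucleotides, change both upstream AUGs to GCG, and place it in its natural position ahead of the ORF. Leave the microprotein's own start codon alone.

Don't economize on the fragment. Yield falls progressively as the leader is trimmed from the 5′ end, and unrelated sequence of similar length and GC content gives no benefit. The unmodified native leader does give a band, but the AUG-free version gives more. The gain comes from the native sequence itself, although how it acts is unsettled.

On the blot, include empty vector and a version of the new plasmid with the microprotein's start codon mutated, so you can identify the real band. Order the full leader with the two GCG substitutions and make your positive lysate from that.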